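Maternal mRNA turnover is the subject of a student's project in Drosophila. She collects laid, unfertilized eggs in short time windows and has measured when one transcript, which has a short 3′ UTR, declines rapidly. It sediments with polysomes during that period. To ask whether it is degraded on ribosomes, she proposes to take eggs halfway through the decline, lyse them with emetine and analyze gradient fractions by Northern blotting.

**Which feature of the material matters most?**

The eggs are unfertilized. Laid Drosophila eggs have been activated, so they translate maternal mRNAs and degrade some of them, but without fertilization they do not begin zygotic transcription. Her transcript is a fixed stock deposited by the mother, and nothing replaces the molecules that decay.

**Does she need a treatment to keep new transcripts from masking the fragments?**

She does not. That problem arises in cells that continually transcribe an unstable mRNA, where fresh full-length molecules dominate the blot. There, giving actinomycin D for about one half-life before emetine can raise the proportion of fragments. Her eggs already have no supply, and she is sampling while decay is under way. The inhibitor would have nothing useful to do, so her proposal is sound.

**How should she carry out and interpret the experiment?**

1. She should age the eggs to the midpoint of the measured decline, remove their chorions and wash them.
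2. She should homogenize them promptly in cold polysome lysis buffer containing emetine and an RNase inhibitor, to limit runoff and degradation during handling.
3. She should clear the extract and separate it on a 15–40% sucrose gradient, recording absorbance to locate the polysomes.
4. She should extract RNA from each fraction, blot it and probe separately for the 5′ and 3′ parts of the coding region.
5. She should treat a parallel extract with EDTA to dissociate ribosomes and check that the RNA moves to lighter fractions. This supports ribosome association, although EDTA can disrupt other complexes too.

Shortened polysomal species that hybridize only to the 3′ probe would support decay proceeding 5′ to 3′ behind ribosomes. Finding none would not rule it out, since intermediates may be too short-lived to detect.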